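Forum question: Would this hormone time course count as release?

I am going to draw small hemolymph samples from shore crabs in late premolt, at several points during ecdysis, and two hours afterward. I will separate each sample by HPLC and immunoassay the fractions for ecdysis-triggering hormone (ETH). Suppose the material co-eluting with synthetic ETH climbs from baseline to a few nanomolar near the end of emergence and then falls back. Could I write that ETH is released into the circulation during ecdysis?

Best answer: Yes, that would be a sound conclusion.

The claim that needs extra care is one based on ETH disappearing from dissected pericardial organs. There the hormone is concentrated beside the branchiocardiac veins, and an incomplete organ can assay far too low, probably because that tissue is missing. A widely distributed peptide such as bursicon cannot be assumed to expose the loss, so those comparisons need organs verified as whole at both stages.

You are sampling hemolymph. No organ is removed, so tissue left behind during dissection cannot produce your rise, and you have no need for anatomical scoring or a second peptide to check organ recovery. Co-elution with the synthetic standard also deals with the main assay concern, which is nonspecific immunoreactivity. The timing and low nanomolar peak you describe are what you should expect in this species.

Plot the concentration in the ETH fraction against stage, and compare each crab's values during ecdysis with its own premolt baseline. Then state that ETH is released into the hemolymph during ecdysis.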